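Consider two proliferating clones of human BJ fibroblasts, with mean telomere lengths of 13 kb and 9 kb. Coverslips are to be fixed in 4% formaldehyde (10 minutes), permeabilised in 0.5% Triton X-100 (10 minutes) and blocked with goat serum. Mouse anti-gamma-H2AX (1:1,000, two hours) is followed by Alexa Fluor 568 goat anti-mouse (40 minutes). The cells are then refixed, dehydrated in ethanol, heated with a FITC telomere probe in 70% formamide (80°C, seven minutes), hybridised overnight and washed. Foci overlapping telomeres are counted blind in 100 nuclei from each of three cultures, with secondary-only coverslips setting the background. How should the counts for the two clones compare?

Let's start with what this assay needs. Combined immunostaining and telomere FISH was developed for cultured mammalian cells, including human fibroblasts. It relies on accessible nuclei, a damage mark that survives processing, and telomere repeats that are long enough to see and largely confined to chromosome ends. BJ cells on coverslips meet those requirements well.

Could we nevertheless erase real damage with hot formamide? That treatment can disrupt epitopes and antibody binding, but we apply both antibodies first and then refix, crosslinking them in place. Alexa Fluor 568 tolerates the heating, and gamma-H2AX is chromatin-bound, so Triton after fixation won't wash it away. To conceal a real difference, we would have to lose most of the signal from normally bright foci, which is unlikely in this order of steps. Secondary-only coverslips don't demonstrate sensitivity, so an irradiated coverslip would help document a negative result, but we have no particular reason to expect failure.

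Could the means conceal a few critically short telomeres, which signal damage while binding too little probe to be seen? That matters near senescence, when many cells carry such ends. Here both clones are proliferating, and 9 kb is still a comfortable mean length for BJ cells. Most ends should bind ample shelterin and give clear FISH spots. An occasional short end might add a few foci, but is unlikely to transform the count. Damage signalling rises when ends lose protection, so we shouldn't expect it to increase in proportion to the 4 kb difference.

We should therefore expect low, similar counts in both clones, with most nuclei showing roughly zero or one overlapping focus and at most a slight excess in the 9 kb clone. That would reasonably indicate that telomeres remain largely capped in both.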